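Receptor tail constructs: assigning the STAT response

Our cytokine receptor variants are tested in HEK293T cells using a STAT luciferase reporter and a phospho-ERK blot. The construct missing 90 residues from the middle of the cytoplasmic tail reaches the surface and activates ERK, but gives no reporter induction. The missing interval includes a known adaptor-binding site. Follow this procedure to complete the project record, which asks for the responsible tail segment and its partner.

1. Enter only "reporter inactive" initially. Surface expression and ERK signaling can persist while a deletion disables nearby STAT-activating sequence.
2. Tile the interval and both adjoining stretches with 15-residue deletions, skipping nothing, to locate the requirement.
3. Test shortened tails lacking the interval, because induction would show that it is unnecessary.
4. Replace each essential tile with unrelated sequence of matching length, because deletion also moves the remaining sites.
5. Read STAT and ERK separately, since their needs may differ. Recovery suggests a spacing role for that output.
6. Only then compare adaptor sites with the map.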